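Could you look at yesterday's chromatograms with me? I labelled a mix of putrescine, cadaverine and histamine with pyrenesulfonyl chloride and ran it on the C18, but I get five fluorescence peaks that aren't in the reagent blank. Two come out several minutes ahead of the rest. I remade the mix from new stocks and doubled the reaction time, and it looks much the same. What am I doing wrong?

Probably nothing. With this reagent, fully labelled histamine can give three peaks, apparently isomers, while putrescine and cadaverine give one each. Your two early peaks are likely histamine, with its third just after cadaverine.

The quickest check is to label each amine separately and record emission near 385 and 485 nm, exciting at about 350 nm. Two pyrenes on one molecule can give broad excimer emission near 485 nm. If histamine gives three such peaks that grow with concentration, sum their areas in standards and samples, and make sure the last is resolved from cadaverine.

An early peak emitting mainly at 385 nm points instead to a single label. In that case, work through these causes:

1. There may be too little active reagent. Make it fresh in dry acetonitrile or acetone and use a few hundredfold excess. Keep the reaction at least half organic so it stays dissolved. If the early peaks shrink as the later ones grow, you have your answer.
2. The pH may be too low, especially if your stocks are in acid. Use carbonate buffer at about pH 9.6, checking after adding the sample but before the solvent, and heat at 60 °C for 15 minutes. Signal falls at pH 10 and above.
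3. Histamine may be losing its ring label. Suspect this if the extras grow when you reinject the vial later. Shorten the heating, then keep vials cold and dark and inject promptly.

If both extras appear with every amine, look for contamination in the stock diluent or tubes, and put that exact diluent through the blank. If they remain unexplained, try a new bottle of reagent, since it may have hydrolysed or contain a reactive impurity.

Small, resolved impurities are tolerable if the amines calibrate linearly and spiked samples recover well. Otherwise, dansyl chloride with UV detection at 254 nm is a dependable fallback.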